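A behavioural scientist would naturally assume that a mouse crossing a narrow beam at normal speed is well coordinated. However, a mildly impaired mouse can drag itself over about as quickly as a healthy one walks. The deficit appears when someone scores how it crosses. In general, a record of completion conceals any change in the means.

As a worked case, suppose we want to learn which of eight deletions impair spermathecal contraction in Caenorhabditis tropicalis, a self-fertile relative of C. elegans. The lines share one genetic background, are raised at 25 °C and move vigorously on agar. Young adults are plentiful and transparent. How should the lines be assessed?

Clearing an embryo, like reaching the end of a beam, may be achievable in two ways. Spermathecal contraction is the walk, and pressure from the bending body is possibly the drag. Counting occupied spermathecae in freshly killed worms could therefore pass a defective line. Sparse evidence from C. elegans shows that normal occupancy can accompany failure of most transits under immobilization. Whether its relative behaves similarly needs checking.

With mice it is enough to watch, but here we must also restrain the suspected helper. Rank the lines by occupancy, then film all eight, trying 5% agarose pads with 0.05 µm polystyrene beads. First confirm that mounted wild type nearly always completes transit. Follow first ovulations for up to 30 minutes in five animals per line, or at least ten if anything looks abnormal. Exclude a deletion only when its count and its movies are both normal.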